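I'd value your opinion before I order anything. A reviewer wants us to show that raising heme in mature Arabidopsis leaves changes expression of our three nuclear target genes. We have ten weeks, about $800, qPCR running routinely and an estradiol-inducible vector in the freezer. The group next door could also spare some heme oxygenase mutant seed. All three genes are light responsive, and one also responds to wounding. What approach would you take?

I'd feed the heme precursor 5-aminolevulinic acid (ALA) to intact wild-type plants, since hemin may enter leaves poorly. Stable inducible lines won't be ready in ten weeks, and heme oxygenase mutants such as hy1 are short of phytochrome chromophore, which confounds light-responsive genes.

Sow three staggered batches now and treat at four weeks. Make fresh 0, 0.5, 1 and 2 mM ALA in 20 mM Tris, pH 7.4, with 0.01% Silwet L-77, and check the pH. Spray attached leaves, since cutting or infiltration could trigger your wound-responsive gene.

Treat at the same hour and keep all plants dark, because ALA makes leaves photosensitive. Harvest separate plants at 2, 6 and 24 hours, with four replicates and vehicle controls each time. Pilot this on the first batch, then repeat the best condition, adding untreated controls and 250 µM gabaculine to lower heme. Opposite responses would support your case, though both treatments also affect other tetrapyrroles. Include JAZ10 and ZAT12 to flag wounding and oxidative stress.

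Spend the money on these compounds, qPCR reagents and an apoperoxidase heme assay. Total heme can stay flat while the labile pool rises, so borrow a cytosolic heme sensor line if possible.

Results with hemin are mixed, so check 25 and 100 µM in the pilot against vehicle and equimolar iron-EDTA. Judge delivery by the sensor, since surface hemin masquerades as uptake in extracts.

If uptake is poor, infiltrate attached leaves alongside mock-infiltrated controls. Should the reviewer insist on genetics, try transient estradiol induction of ferrochelatase 1, though expression in Arabidopsis leaves is patchy.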